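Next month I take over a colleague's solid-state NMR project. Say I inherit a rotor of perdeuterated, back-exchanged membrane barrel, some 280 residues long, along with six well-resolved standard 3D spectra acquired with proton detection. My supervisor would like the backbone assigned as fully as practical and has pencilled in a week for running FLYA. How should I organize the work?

First I should reset expectations. However good those spectra look, FLYA may confidently place only about a quarter of this chain, so the schedule needs room for more measurement.

I'll make a provisional booking for (H)COCANH and (H)(CO)CACONH. The nitrogen-linking pair, (H)N(CO)(CA)NH and (H)N(CA)(CO)NH, would also serve. One pair should roughly double what I get, whereas anything after that is likely to bring just 5–10% more of the sequence.

Since the six will be on disk, I can run FLYA on day one and let the gaps guide me. Overlap is only a possible explanation for low coverage, and weak signals could be the limit instead. If I find several candidates for each neighbor, I'll record the pair. If the linking peaks barely show, I'll try more averaging first. If (H)CANH itself is badly incomplete, I'll turn to motion, back-exchange and the state of the sample. And if coverage is already adequate, I'll verify it and release the slot.

Today I'll reserve the time and tell my supervisor that the working goal is half the backbone.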